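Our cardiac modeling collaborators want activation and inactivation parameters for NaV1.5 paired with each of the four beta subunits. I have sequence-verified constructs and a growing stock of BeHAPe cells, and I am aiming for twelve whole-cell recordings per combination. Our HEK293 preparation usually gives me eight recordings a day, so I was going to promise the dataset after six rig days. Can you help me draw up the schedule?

A six-day promise assumes that these cells will seal like HEK293 cells, and it could leave your collaborators with almost nothing to fit. BeHAPe membranes bleb after resuspension in fresh medium or repeated pipetting, and restoring beta subunits does not fix this.

Put conditioned medium first on the calendar. Allow time to reach confluence in IMDM with 10% serum plus one more week of culture, then filter the medium (0.22 µm) and keep it at 4°C.

Give each batch three days. Transfect on the first. On the second, harvest with Versene, use conditioned medium to wash and resuspend, and immediately run the suspension through 10 µm nylon mesh, which replaces most pipetting. Distribute the cells thinly among many dishes, still in conditioned medium. On the third, patch 12–16 hours after plating. A dish lasts around 30 minutes in bath solution and may provide only one cell.

These precautions help only partly, and no seal success rate has been reported. Run a pilot day, then divide 48 by its number of usable recordings to estimate your rig days.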